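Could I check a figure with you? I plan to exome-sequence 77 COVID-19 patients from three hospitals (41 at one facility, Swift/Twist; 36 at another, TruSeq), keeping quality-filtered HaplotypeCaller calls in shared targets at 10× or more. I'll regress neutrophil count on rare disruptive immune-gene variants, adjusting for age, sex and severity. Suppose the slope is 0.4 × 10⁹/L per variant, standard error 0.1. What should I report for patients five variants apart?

The arithmetic is five times the slope, so what needs thought is whether anything between patient and measurement could distort that slope.

A germline variant has an uneventful journey. It is the same in the vein, the waiting tube and the freezer, however ill its owner becomes. Its chance of being seen changes at library preparation and capture, where the two kits differ in coverage and errors. If one facility called more variants and also received patients with higher neutrophil counts, you could get a spurious slope. Your shared targets, depth threshold and quality filters narrow the first difference, while adjusting for severity narrows the second.

How much would have to remain? Your t value of 4 implies a partial correlation of about 0.43. To produce all of that, facility would need to correlate at roughly 0.65 with both adjusted burden and adjusted neutrophil count, meaning that the groups sat well over one standard deviation apart on each. Some residual kit difference is plausible, but such a large gap in both is unlikely. Adding facility to the model is an easy sensitivity check.

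The neutrophil leads a more changeable life. Within hours of a steroid dose, it may detach from the vessel wall and linger in the circulation. Once in EDTA, it stays countable through ordinary same-day waits. Treatment and sampling time therefore add scatter, which your standard error already reflects, but there is little reason for them to track inherited burden.

I would report that patients five variants apart differ in expected neutrophil count by 2.0 × 10⁹/L, higher in those with more variants, at the same age, sex and severity. The standard error is 0.5, giving a 95% confidence interval of about 1.0 to 3.0 × 10⁹/L. Describe this as an average adjusted association, assuming linearity and that five variants falls within your observed spread.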